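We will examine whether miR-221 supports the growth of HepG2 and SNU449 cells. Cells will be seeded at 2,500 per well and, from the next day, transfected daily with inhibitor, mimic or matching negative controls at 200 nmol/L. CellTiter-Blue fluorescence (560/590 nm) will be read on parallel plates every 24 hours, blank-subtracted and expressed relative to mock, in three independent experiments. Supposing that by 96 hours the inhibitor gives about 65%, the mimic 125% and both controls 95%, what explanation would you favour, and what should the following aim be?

My first question is what the fluorescence represents. Resazurin reduction depends on both cell number and metabolic activity per cell, so miR-221 could conceivably shift the signal without affecting growth. To explain everything, though, inhibition would have to lower reduction per cell by about a third relative to its control, and the mimic raise it by about a third, with cell numbers unchanged. Some metabolic contribution is possible, but I have no particular reason to expect one that large. A modest change in proliferation compounded over several days produces these differences easily, and miR-221 has established targets that restrain the cell cycle. A gap that widens across the daily readings would fit that explanation.

I also wonder about daily transfection at 200 nmol/L, which is a heavy exposure. However, both matched controls sit at 95% of mock, so general oligonucleotide toxicity is small beside the inhibitor's effect. Sequence-specific off-target effects remain possible, but they would have to push the inhibitor and mimic in opposite, biologically appropriate directions, which is a less economical explanation.

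I would therefore favour the reading that miR-221 supports expansion of the viable population in these lines. Endogenous miR-221 appears to contribute, and extra miR-221 gives a further gain. The assay does not yet distinguish faster division from better survival, so my next aim would be to establish which is responsible and through which targets. I would measure EdU incorporation, cell-cycle distribution and apoptosis, with direct cell counts alongside, and blot for p27 and p57. I would expect the inhibitor to raise these proteins and reduce S-phase entry, and the mimic to do the reverse. Testing whether knockdown of the responsive target rescues growth under the inhibitor would then establish the causal link.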